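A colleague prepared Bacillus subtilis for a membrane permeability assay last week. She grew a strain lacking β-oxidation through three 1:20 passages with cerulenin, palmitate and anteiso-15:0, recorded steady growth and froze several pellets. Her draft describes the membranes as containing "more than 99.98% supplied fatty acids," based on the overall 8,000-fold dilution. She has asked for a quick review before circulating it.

Most people would first check the arithmetic, and it is correct. However, it describes only inherited molecules. Calling it purity assumes that cerulenin stopped all synthesis immediately, which steady growth cannot establish. Clearance and adaptation can need five to eight passages. That guide is tentative, may vary with strain and medium, and does not tell us what remains after three.

She should delete the percentage, convert one pellet's fatty acids to methyl esters, and quantify iso-branched chains and anteiso-17:0 by GC/MS. Until then, the draft should say, "Cells were harvested after three 1:20 passages, and native fatty acids may remain in unknown amounts."

If the assay requires cleaner membranes than she finds, she should repeat the preparation with freshly made, titrated cerulenin. Every passage needs a GC/MS profile and a companion culture containing inhibitor but no fatty acids. Growth in the companion means inhibition failed, while a clear flask still allows low-level synthesis. She should stop only when native chains meet her tolerance, then report the measured composition of the harvest.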